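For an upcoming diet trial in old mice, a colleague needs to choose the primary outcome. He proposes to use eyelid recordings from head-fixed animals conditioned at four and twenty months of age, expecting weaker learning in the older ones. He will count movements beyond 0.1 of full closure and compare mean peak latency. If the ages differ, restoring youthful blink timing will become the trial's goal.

**Review:** The plan risks targeting a timing deficit that isn't there. His cutoff is suspected, from anecdote alone, of counting small chance movements, and these may make up more of an old mouse's detections.

He should plot amplitude against latency by age and model peak and onset times with and without each trial's amplitude. Big responses of matching size should tell the same story as the adjusted model.

He shouldn't automatically prefer that model, because small blinks could be underdeveloped learned responses whose mistiming deserves treatment. The deciding check is to run the detector, settings untouched, over stimulus-free recording not chosen for stillness. That rate over the cued rate approximates the false fraction at each age. If it is substantial, a higher cutoff is worth trying, though of uncertain value. It must cut uncued detections and leave enough old-mouse responses.

If the false fraction is greater in old mice and adjustment narrows the gap, he should rely on the adjusted estimate and report both. With agreeing models or rare false detections, the unadjusted estimate stands. He should adopt timing as the outcome only if the selected estimate shows a deficit.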